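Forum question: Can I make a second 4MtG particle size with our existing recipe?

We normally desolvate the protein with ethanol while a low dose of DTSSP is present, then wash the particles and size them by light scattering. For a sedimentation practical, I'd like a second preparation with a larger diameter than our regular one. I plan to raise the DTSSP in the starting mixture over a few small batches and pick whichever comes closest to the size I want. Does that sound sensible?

Best answer: Yes, that is the adjustment I would try first.

People run into trouble with this recipe when they want small 4MtG particles and expect extra crosslinker to freeze them at an early stage. Increasing DTSSP during ethanol desolvation actually increases their size. For a small product, they need to leave it out of that step, and they can fix the particles later, once these have been pelleted and redispersed in buffer.

You are after a larger diameter, so the trend runs in your favor. There is no reason to move the crosslinking to a later step. Changing the ratio of ethanol to protein solution would also be less useful, since its effect on size is weak.

Your few small batches already provide the calibration you need. Keep the protein concentration, ethanol addition, stirring and sonication at their usual settings, and step up the DTSSP in the starting mixture. Read the diameters as you always do, choose the dose nearest your target, and use it to make the material for the practical.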